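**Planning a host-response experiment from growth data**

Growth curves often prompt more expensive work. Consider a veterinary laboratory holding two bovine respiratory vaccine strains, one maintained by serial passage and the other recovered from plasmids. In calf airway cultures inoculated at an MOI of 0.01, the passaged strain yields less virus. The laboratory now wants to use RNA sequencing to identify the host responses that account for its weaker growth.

The customary design reuses the original dose, but at 0.01 untitrated defective particles can both depress yield and induce interferon. Sequencing would then convincingly explain a property of one vial. Establish the phenotype first by comparing both strains at 0.001, 0.01 and 0.1 in matched triplicate cultures, giving priority to 0.001. A disadvantage confined to the upper doses is probably a stock artifact and should be retested with an independent preparation before any sequencing. The dose at which interference fades is poorly established and must be checked for each stock.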